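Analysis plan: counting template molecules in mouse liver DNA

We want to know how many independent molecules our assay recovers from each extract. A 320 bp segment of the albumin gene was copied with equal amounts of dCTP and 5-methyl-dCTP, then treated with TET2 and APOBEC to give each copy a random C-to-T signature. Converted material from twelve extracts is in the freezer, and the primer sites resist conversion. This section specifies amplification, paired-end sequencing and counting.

The templates are only 320 bp long, which settles the choice of nucleotides. At around 10 kb, TET2/APOBEC-converted DNA can give little or no full-length product unless 5-methyl-dCTP is also included in the PCR after conversion. No such need has been shown for short libraries, so we will amplify with ordinary dNTPs.

1. Each reaction will contain a uracil-tolerant polymerase, 0.3 µM of each primer, and 200 µM each of dATP, dCTP, dGTP and dTTP. Uracil tolerance is required because deamination leaves uracil in the template.
2. We will follow the enzyme's usual short-amplicon program, using the fewest cycles that supply enough library, and confirm the product size on a gel.
3. After merging read pairs, we will check that roughly 40–60% of cytosines converted.
4. We will group reads by their C-to-T signatures, allowing for occasional sequencing errors so that miscalled bases do not inflate the count.

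The number of distinct signatures will be reported as the estimated number of marked templates recovered from each extract.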